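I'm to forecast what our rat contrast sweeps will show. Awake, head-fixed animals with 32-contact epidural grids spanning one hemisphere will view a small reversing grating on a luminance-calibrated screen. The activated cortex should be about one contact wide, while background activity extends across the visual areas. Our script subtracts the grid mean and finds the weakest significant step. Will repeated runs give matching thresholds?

The obvious fear is drifting anaesthetic depth, but these animals will be awake.

I'm more interested in the three spatial scales: a tiny source, a regional background and an array-wide reference. Subtraction removes only what the measuring point and the reference have in common. Regional noise gets diluted in a global mean and mostly escapes removal, although the immediate neighbours hold a good copy of it with relatively little signal.

Here, spontaneous visual cortical activity would stay in my best contact. I'd expect solid responses at high contrast, then an early, erratic loss of significance. We could end up reporting that sensitivity fluctuates when only the background does.

On the human scalp, referencing an Oz-centred grating response to a small cluster including Oz can beat the whole-head average for both z-scores and contrast threshold reliability, because the cancelled noise outweighs the lost response. I can't assume that balance holds on rat dura.

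My forecast will therefore come with a test. I'll repair faulty contacts, map the peak, and subtract the mean of that contact and the four around it. If z-scores and run-to-run agreement exceed those from the grid mean, I'll change the script.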